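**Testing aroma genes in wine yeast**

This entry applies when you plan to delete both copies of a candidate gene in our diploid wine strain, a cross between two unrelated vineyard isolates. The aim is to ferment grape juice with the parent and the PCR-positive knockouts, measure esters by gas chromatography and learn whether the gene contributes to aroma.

1. **Hold the fermentations until the genomes are checked.** Deletion PCR misses loss of heterozygosity (LOH). At *KSR1* in SC5314-derived *Candida albicans*, all recovered nulls can carry it over most of the chromosome, which warrants checking our cross.
2. **Type a few parental heterozygous sites near the gene and along each arm.** Include the parent, every knockout and unscreened controls edited the same way. If controls also show LOH, try another method or screen more clones.
3. **Sequence candidates with their immediate parent.** Sparse markers miss short tracts.
4. **Plot alternate reads / total reads at the parent's heterozygous sites.** Runs near 0 or 1 instead of 0.5 mark LOH. Examine the gene's flanks closely.
5. **Compute 2 × mean window depth / median nuclear depth per 500 bases.** This copy number distinguishes a missing chromosome from two matching copies.
6. **Ferment with knockouts that preserve parental heterozygosity and are otherwise sound.** Large LOH changes many genes at once, so even matching ester profiles would be confounded. Exclude such clones from claims about aroma.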